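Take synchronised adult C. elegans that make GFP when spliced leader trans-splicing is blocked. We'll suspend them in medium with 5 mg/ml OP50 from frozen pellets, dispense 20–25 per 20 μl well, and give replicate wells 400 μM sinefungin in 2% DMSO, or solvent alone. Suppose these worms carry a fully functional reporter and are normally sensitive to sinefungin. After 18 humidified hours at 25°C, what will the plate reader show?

Let's start with what is in one well. We have 20 μl of 400 μM sinefungin, which is 8 nmol, together with about 100 μg of bacteria and 20–25 adults. Sinefungin interferes with trans-splicing, and 18 hours at 25°C is ample for uptake, reporter translation and GFP maturation.

Could the bacteria remove the drug first? Taking that mass as wet weight, they occupy roughly 0.1 μl. To sequester half the dose, they would have to concentrate it to around 40 mM, which is implausible for a polar S-adenosylmethionine analogue that E. coli has no efficient dedicated system to import. Metabolism is possible, because freezing does not kill all the cells. However, they would have to destroy most of the drug early, while the worms are already swallowing it, and we have no particular reason to expect that from thawed, largely non-growing cells. Later losses would matter little, since GFP already made persists. Food also keeps the worms pumping and making protein, which should help the response.

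Next, could the suspension hide the signal? Bacteria scatter light and contribute some green background, so they may narrow our fold change. But both sets of wells start with the same amount, and the liquid is only about 2 mm deep in a 384-well plate. Drug-treated worms might leave more food uneaten, but that difference should be small beside an induced reporter. The shallow liquid also helps supply the oxygen that GFP needs to mature.

So we expect clearly higher green fluorescence in the sinefungin wells than in the solvent wells, which will show a baseline from worms, bacteria and any reporter leakiness. Worm number and position will add scatter between wells, and we can't predict the exact fold increase from these details, but the treated wells should be readily distinguishable.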